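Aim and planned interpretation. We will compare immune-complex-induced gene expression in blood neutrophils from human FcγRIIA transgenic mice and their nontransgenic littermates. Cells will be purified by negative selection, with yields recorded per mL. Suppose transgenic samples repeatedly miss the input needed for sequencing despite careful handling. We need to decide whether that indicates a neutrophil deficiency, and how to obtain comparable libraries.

Low yield will not be interpreted as deficiency. Untreated donors of this transgenic strain can supply far fewer selected neutrophils than platelet-depleted donors, although the size of the gap is poorly documented. Loss of platelet-bound cells is one possible reason, and a treatment-induced rise in circulating cells is another.

For each genotype, we will count Ly6G-positive cells and their CD41-positive proportion before and after purification. Only untreated whole-blood counts will support claims about abundance. Poor recovery with scarce starting aggregates will prompt a review of the kit and handling.

If aggregates are frequent, we will pilot anti-GPIbα against an isotype control, provisionally at 2 µg/g intravenously one day before collection. We will require more than 90% depletion by CD41 and monitor for hemorrhage, shock and thrombosis. Both genotypes will be included so that treatment is not confounded with genotype, without assuming that littermates benefit.

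Because transcription might respond to treatment, we will compare activation markers and resting and stimulated expression. We will deplete both groups in the main experiment only if transgenic yield rises and these measures hold steady.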